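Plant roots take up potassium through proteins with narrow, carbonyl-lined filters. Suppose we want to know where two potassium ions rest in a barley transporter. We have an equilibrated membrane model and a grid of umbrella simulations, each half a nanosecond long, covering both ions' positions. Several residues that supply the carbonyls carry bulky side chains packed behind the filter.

The usual analysis pools all windows and trusts their positional overlap, but overlap says nothing about slow side chains. A buried rotamer can influence its coordinating carbonyl, so infrequent flips may wipe a real resting state off the map.

Inspect each lining residue's torsions in every window. Where one switches rarely or tracks occupancy, build a separate ion map for each rotamer. Use a uniform dihedral restraint just sufficient to block switching, and solve WHAM independently for each map. Torsions that switch many times per window can stay free.

Next, profile that torsion with the filter empty, singly filled and doubly filled, trying 10° spacing and 20 kcal/mol/rad². Require agreement between runs begun in different rotamers, and confirm that each occupancy favors the rotamer that stabilizes it.

Present the maps as conditional, with unrelated zeros. For one equilibrium surface, bias the torsion as a third coordinate. The evidence for this effect comes mainly from simulations of one bacterial chloride exchanger, so let your own trajectories identify any relevant torsion.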